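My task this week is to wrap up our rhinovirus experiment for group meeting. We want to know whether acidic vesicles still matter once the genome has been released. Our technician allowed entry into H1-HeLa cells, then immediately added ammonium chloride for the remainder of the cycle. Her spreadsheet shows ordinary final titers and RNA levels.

I cannot present this as a no. Early, sustained treatment may spare a virus that the same dose would hit hard if it arrived during the exponential burst. Whether rhinovirus behaves that way needs checking.

I'll locate the burst with a single-cycle time course, then start the drug in fresh wells each hour from entry through the plateau. With matched medium swaps and one shared harvest, I'll calculate log10(treated/control) for titer and RNA. Unless every value sits near zero and a pH probe confirms neutralization, I won't rule acidification out.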